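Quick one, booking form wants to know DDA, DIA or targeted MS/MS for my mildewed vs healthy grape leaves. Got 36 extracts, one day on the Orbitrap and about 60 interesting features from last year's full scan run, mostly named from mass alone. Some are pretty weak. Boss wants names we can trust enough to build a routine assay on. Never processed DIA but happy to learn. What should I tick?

Tick targeted MS/MS (it may be called PRM or tMS2). You already know which 60 features matter, and it gives you the best chance of clean spectra for the weak ones. DDA tends to skip those, while DIA produces mixed spectra that are harder to name from.

Before the day, trim isotopes, adducts and in-source fragments from your list, then prepare m/z, polarity and retention time for each target. Make separate healthy and mildewed pools so that infection-specific compounds aren't diluted. Use last year's column and gradient, and start with a blank and a full scan of each pool to update the retention times.

I'd start with one-minute windows, 1 to 1.5 m/z isolation, 30,000 resolution and stepped normalised collision energies around 20, 40 and 60. Split the list over two or three injections, running each polarity separately. Check the spectra as they arrive, and repeat weak targets with 100 to 250 ms injection times or a more concentrated pool.

Identification only needs the pools, so do those first. At 20 minutes a run, all 36 extracts would take another 12 hours, so queue them overnight if allowed, randomised and in full scan with a pooled QC every six to eight, to confirm the differences still hold. Add a DDA run of each pool to catch anything new. DIA would be worth learning for a later broad survey.

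Tell your boss that MS/MS gives probable names, and firm ones need a standard matching in both retention time and spectrum. Search the spectra against MassBank or GNPS, use SIRIUS for those without matches, and buy standards for the ones going into the assay. Bring any likely ones you can get now, such as resveratrol, piceid and ε-viniferin. Piceid can lose its sugar in the source and pose as resveratrol, and viniferin isomers fragment similarly, so retention time really matters. The fragments you collect will also give you starting transitions for the routine assay.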